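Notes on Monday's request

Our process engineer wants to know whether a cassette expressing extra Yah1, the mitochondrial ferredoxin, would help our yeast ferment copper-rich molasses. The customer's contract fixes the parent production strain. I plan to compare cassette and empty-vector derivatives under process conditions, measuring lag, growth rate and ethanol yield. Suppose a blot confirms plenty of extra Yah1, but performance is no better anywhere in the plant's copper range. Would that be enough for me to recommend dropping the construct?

My first hesitation is that Yah1 can give a misleading negative. Extra Yah1 protects BY4741 from copper, and that rescue depends on the strain's Hap1 defect. Restoring HAP1 suppresses it. W303 shows no detectable protection, even though weakening its ferredoxin makes it copper sensitive. If I were deciding whether copper targets ferredoxin, I would need a second background and a partial loss-of-function allele before saying no.

But the contract fixes the strain, and the engineer is asking how that strain performs. Protection in BY4741 would do nothing for our fermenters. Nor would sensitivity from a weakened allele show that adding more protein helps. The direct comparison answers the question, so I only need to run it properly.

First, I will agree with the engineer on the smallest improvement that would pay for adopting the cassette.

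Second, I will take several independent transformants of each construct and prepare their inocula identically, so that one odd clone cannot decide the outcome.

Third, I will ferment them side by side in the actual molasses, at the plant's temperature, pH and aeration, covering low, typical and high copper loads. The medium affects how much copper is available, so a dose borrowed from laboratory medium would be a poor guide.

Fourth, I will take the blot samples during those fermentations, to establish that the extra protein is present when it is needed.

Fifth, I will calculate the cassette-minus-vector difference in lag, growth rate and yield at each load, with enough replication for the confidence intervals to distinguish a worthwhile gain from none.

Finally, I will word the conclusion in terms of this cassette, strain and process. If expression is confirmed and the intervals exclude a worthwhile gain, I will tell the engineer to drop the construct, without building any other strains.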